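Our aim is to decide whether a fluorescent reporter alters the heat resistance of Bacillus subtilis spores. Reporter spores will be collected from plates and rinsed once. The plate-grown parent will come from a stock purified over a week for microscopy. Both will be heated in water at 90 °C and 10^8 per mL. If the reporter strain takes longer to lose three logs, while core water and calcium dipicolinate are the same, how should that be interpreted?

Such a result will not be attributed to the reporter, because strain and cleanup change together in this design. Crude plate-grown spores survive these conditions longer than purified spores from the same harvest. They do so without a detectable change in core water or calcium dipicolinate, so agreement in those measurements does not make the stocks comparable.

The primary analysis will instead use two independent harvests per strain, each divided into a once-rinsed half and a fully purified half. We will document both procedures and equalize preheating, time in storage and viable counts. All halves will be heated in water at 90 °C, with three-log times read straight from the survival curves to allow for bending.

Comparing halves within a harvest will measure the contribution of cleanup, though it will not explain the mechanism. Comparing strains at equal cleanup will address our question. Conflicting harvests will prompt further replication.

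We will report a strain difference only if it exceeds replicate variation between identically prepared spores. If the gap disappears, we will conclude that these data show no effect of the reporter.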